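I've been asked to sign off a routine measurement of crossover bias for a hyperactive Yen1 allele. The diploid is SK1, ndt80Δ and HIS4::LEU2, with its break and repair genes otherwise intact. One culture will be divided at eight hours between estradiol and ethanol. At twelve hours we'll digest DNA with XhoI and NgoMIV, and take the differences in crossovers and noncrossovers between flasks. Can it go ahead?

Poor synchrony between cultures is the standard objection, but both flasks come from a single culture divided at induction.

Starting alike doesn't guarantee that their backgrounds stay alike, though. The control has four hours in which to go on making one of the things I'm counting. If a treatment consumes the raw material for that production, part of the background vanishes from the treated flask, and the arithmetic books the loss against the treatment's own yield.

Is there such raw material here? Yes, because ndt80Δ cells never fully stop making double-strand breaks. In ethanol, the newest intermediates will keep maturing into noncrossovers. In estradiol, Yen1 will probably cleave a share of them. The noncrossover difference will be too small, perhaps near zero, and I could report a strong crossover preference for an allele that has none.

So it isn't ready. Removing Sgs1 throughout meiosis to quiet the background won't do, since normal crossover-designated junctions depend on it. They must form first, then breakage must end, and the nuclease must come last. I'll ask for a REC104-FRB anchor-away version of the strain, given 1 µg/mL rapamycin or vehicle at 80–85% full synapsis. In a pilot, noncrossovers should keep rising with vehicle, while junctions and both products should flatten after about an hour in rapamycin. We'll add 4 µM β-estradiol at that plateau, and measure both gains against a sample taken from the same flask at induction.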